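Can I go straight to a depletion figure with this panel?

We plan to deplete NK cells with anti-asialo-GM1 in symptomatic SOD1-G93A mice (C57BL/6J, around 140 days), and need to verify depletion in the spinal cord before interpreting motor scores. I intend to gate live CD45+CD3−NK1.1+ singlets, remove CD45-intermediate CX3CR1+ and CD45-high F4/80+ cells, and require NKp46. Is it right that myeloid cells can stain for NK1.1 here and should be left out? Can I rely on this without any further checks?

Yes, they can stain, and yes, they should be left out of an NK count. In cords like yours, microglia and other myeloid cells positive for NK1.1 are more frequent than in wildtype, even with Fc block and a viability dye. You are also right to require NKp46 and to avoid a blanket CD11b exclusion, which would remove mature NK cells.

You should still check, though. The staining is established for at least one panel, but it differs from lab to lab. Your scheme is workable, without having been demonstrated to beat the ordinary gate.

Take the CD45+CD3−NK1.1+ events before any myeloid exclusion and backgate them onto CD45, CX3CR1 and F4/80. Do this for depleted mutants, control-treated mutants and wildtype mice. Run NK1.1 fluorescence-minus-one and matched isotype tubes to see each population's background, with undepleted spleen as the positive control.

If myeloid events are rare throughout, they aren't affecting your estimate. If they are common in any group, recount without them, even those staining at background level. Then calculate depletion as 1 − (depleted count ÷ control-treated count), using the nonmyeloid NKp46+ cells.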